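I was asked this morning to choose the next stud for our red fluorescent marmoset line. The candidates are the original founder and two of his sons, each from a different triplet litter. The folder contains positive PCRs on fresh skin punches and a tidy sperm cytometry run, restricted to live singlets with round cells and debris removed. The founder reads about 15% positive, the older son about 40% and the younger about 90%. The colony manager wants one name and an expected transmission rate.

My first impulse is to put them in numerical order, but I need to know who has the gene. Both sons shared blood stem cells with their littermates before birth, and fresh skin contains blood-derived cells. Those PCR bands could belong to siblings.

Does 40% fluorescent sperm settle it for the older son? It doesn't. A non-carrier with a transgenic littermate can score in that neighborhood with clean gates and PCR-negative sperm. Protein deposited by sibling-derived immune cells is one unproven explanation. There is too little evidence to say how often this happens or how high it goes, so I can't declare 90% safe either.

Nor should I discard the founder. Sperm tend to brighten as a single population, so his low score may only mean that the peak barely reaches the gate.

Here is my order of work:

1. I will list both sons as unconfirmed and biopsy all three males.
2. I will culture the skin fibroblasts, freeze them, thaw them and grow them for at least five more days to deplete blood cells. Transgene PCR with a host-gene control follows.
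3. I will include females born with brothers. Any SRY left in their treated cultures means that depletion is incomplete.
4. I will run sperm DNA PCR with known positives and negatives. Faint or discordant results get repeated on purified sperm, because immune cells in semen could supply the template.
5. I will nominate a male only if both tissues are positive. Two negatives mean I expect no transmission.
6. For a confirmed son, I will quote 1 − 0.5^n for n unlinked, hemizygous insertions, or 50% for one. The founder may be mosaic, so his rate must come from test breeding.
7. I will check the rate against offspring fibroblasts treated identically, then examine expression in our target tissue, since an inherited reporter can be silent.

The manager will get a name once the PCRs are back.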